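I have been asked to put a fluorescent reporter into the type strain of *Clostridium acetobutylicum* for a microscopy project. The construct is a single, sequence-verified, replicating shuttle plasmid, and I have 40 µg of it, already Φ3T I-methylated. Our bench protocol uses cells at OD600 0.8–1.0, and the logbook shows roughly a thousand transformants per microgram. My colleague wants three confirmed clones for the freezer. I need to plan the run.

Most people would reach for the classic protocol, so I will check whether anything argues against it. It falls short when yield matters, as with a library or a vector that must integrate because it cannot replicate. For those jobs I would harvest five times more culture at OD600 0.2–0.25 and wash twice. I would also verify the benefit here, since other labs have had mixed outcomes.

This plasmid replicates, though, and we want three clones. At our usual efficiency, 10 µg should give around ten thousand transformants. Even a hundredfold worse day would leave plenty, so I will follow the bench protocol.

1. I will put the medium, buffer and plates in the anaerobic chamber ahead of time and start an overnight culture.
2. Next morning I will inoculate about 60 mL of 2×YTG and grow it at 37°C to OD600 0.8–1.0.
3. I will spin at 5,000 × g for ten minutes at 4°C, wash once in ice-cold anaerobic sucrose-phosphate buffer and resuspend in about 2 mL.
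4. I will mix 590 µL with 10 µg of plasmid in a chilled 4 mm cuvette and leave it on ice for two minutes. A second aliquot will get no DNA.
5. I will pulse both at 2.0 kV, 25 µF and infinite resistance.
6. Each will recover in 10 mL of warm 2×YTG for one to three hours.
7. I will pellet the cells, resuspend in 0.5 mL and spread neat and diluted samples on selective agar for anaerobic incubation at 37°C.
8. Provided the no-DNA plate stays clear, I will restreak six colonies, confirm the plasmid by PCR and freeze three positives.

Extra colonies would only be discarded, so there is no reason to rework the preparation.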